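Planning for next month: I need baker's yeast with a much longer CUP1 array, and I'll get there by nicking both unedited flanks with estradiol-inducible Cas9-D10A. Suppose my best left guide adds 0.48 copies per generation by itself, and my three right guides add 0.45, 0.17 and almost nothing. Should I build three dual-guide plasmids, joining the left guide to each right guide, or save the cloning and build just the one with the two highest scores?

I should build all three. Solo scores don't tell me how a pair will perform. At native CUP1, two strong guides can beat either one alone yet fall short of their sum, while a strong guide with a moderate partner can go two to three times as fast as that pair. That makes the 0.17 guide my first bet. The nearly silent one stays in too, since such a guide can roughly double a strong partner's effect.

I can't simply declare that weaker is better. Each right guide has its own sequence and nick position, so I have to judge each pair as a whole.

I'll put the three pairs, the four single guides and a non-targeting control into the finished strain. Triplicate cultures get 10 nM β-estradiol for three days, with qPCR before and after. For each culture, I'll divide copies gained by generations grown. The highest absolute rate wins, however it compares with the sum of its solo rates. If the two strong guides match or beat the others, I'll keep them.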